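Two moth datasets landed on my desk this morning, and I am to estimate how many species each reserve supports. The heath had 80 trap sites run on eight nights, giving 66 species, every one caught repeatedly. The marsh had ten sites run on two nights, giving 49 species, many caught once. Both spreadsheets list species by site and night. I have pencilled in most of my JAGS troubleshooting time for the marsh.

I should probably reverse that schedule. I'll be augmenting an occupancy model with all-zero species and summing inclusion indicators to get richness, using a Beta(0.001, 1) inclusion prior. In that setup, nearly complete surveys give the slowest indicators. The heath is therefore my candidate for an R-hat beyond 1.5, possibly infinite, and running it all weekend may change nothing.

To confirm which case I'm in, I'll take pilot distributions of occupancy ψ and detection p and average [1 − ψ(1 − (1 − p)^J)]^S, with S sites and J nights. That gives each reserve's expected fraction missed.

If the heath's is almost zero, I'll start the unseen moths all off, half on and all on in separate chains. I'll read the richness traces individually and assess the hyperparameters on their own. A flat line at 66 doesn't prove precision, and any lasting stickiness belongs in my write-up.

The marsh should mix more readily. However, if it missed over about 15–20%, I'll treat its broad, possibly inflated estimate only as a sign of unrecorded moths.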